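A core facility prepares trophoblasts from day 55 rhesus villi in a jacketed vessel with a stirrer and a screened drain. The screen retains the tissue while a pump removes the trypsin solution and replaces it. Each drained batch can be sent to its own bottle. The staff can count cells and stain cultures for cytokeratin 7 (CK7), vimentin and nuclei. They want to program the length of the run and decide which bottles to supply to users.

Each bottle samples the cells released during one interval. Suppose bottle i gives N(i) attached cells after purification, of which a fraction p(i) are CK7-positive and vimentin-negative. Its useful yield is N(i) × p(i), so for any set of bottles:

Pool purity = 100 × Σ[N(i) × p(i)] / ΣN(i).

A short run makes sense only if N and p are highest at the start. With mild trypsin and these young villi, both can be highest later. Early bottles may be sparse and less than half pure, whereas later ones can be plentiful and around nine-tenths pure or better. It follows that the run should continue and the stock should come from the late bottles. The procedure is to measure both terms.

1. Hold the vessel at 37 °C. Program 10 unstirred minutes in 0.1% trypsin, 10 unstirred minutes in 0.2%, and six stirred 30-minute fills of 0.2%.
2. Drain each fill separately and add serum to 10%.
3. Pellet, filter through gauze and nylon, and separate for 20 minutes on 30%/65% Percoll. Wash the interface cells, plate some on collagen and freeze some in 10% DMSO.
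4. At 24 hours, estimate N and score 100–200 cells per field. The CK7 count includes unidentified cells that also carry vimentin, the chief early impurity, so p = (CK7-positive − double-positive cells) / nuclei.
5. Combine productive bottles with p of at least 0.9 that attach and thaw well. End future runs where N declines or vimentin-only cells increase.

The starting expectation is bottles 4–8, covering minutes 50–200. That window is only thinly supported, and harder stirring or stronger enzyme may advance it, so the vessel needs its own pilot. Because p is measured after Percoll and attachment, it must also be measured afresh if either is omitted.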